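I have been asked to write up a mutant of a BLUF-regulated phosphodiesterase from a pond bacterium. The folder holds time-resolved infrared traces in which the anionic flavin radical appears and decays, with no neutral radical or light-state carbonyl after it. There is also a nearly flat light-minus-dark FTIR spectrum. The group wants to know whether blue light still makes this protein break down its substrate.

Ordinarily I would call it dead and cite the FTIR as confirmation, but each measurement has its own blind spot. Flashes can miss a low yield that steady light accumulates, while subtraction erases protein already active in darkness. Catalytic efficiency could still be near wild type.

I will look for even a small visible flavin red shift under sustained light, a better clue to activity. Whatever I see, I will measure dark rates and continuously illuminated kcat and KM beside wild type. Precedent is thin and both explanations are tentative, so turnover must decide.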